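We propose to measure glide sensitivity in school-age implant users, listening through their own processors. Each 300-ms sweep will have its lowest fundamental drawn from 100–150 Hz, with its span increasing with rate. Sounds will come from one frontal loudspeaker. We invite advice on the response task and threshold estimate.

Review: Your fast and slow stimuli differ in more than speed. Any accompanying trait that feeds a score gets credited to the trait under study. Disease genes, for instance, look unusually connected partly because of the biological functions they happen to serve.

Here the faster sweeps are also higher, and listeners asked "up or down?" answer partly by height, even with a roved base. Steep falls would draw "up" responses, understating sensitivity to them.

Please specify an odd-one-out trial: a reference, followed in random order by a copy and a reversal, all spanning one frequency range. Double the rates from 0.17 to 11 octaves/s, then adjust for each child, expecting thresholds near 2.5. Allow generous lapses and take threshold at d′ = 0.77, since stricter criteria approach these children's performance ceiling.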